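A hasty observer would say that germ cells never enter meiosis in worms lacking the RNA regulators GLD-1 and GLS-1, because staining for the meiotic protein HIM-3 is absent. Nuclear shape and other markers show that they do enter. Nobody knows why the stain fails.

Likewise, chemotherapy-treated cancer cells can remain enlarged and otherwise senescent while losing their standard β-galactosidase stain after a day in bafilomycin. This lysosome inhibitor probably disrupts the staining enzyme for days. The mechanisms may differ, but in both cases an intervention separates a marker from the event it represents.

**Exercise**

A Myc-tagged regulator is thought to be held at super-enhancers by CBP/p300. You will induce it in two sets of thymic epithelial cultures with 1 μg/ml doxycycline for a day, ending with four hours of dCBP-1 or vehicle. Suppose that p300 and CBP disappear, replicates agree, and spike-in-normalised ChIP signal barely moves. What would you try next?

**Solution**

Here too, the perturbed cells produce the molecule being detected, so its availability can change independently of the event of interest. The tagged regulator is the marker, and binding is the event.

Whereas those stains vanish, this signal may be inflated. Even short CBP/p300 degradation can raise doxycycline-driven expression, though this is known from only one line. More protein binding less well could give a flat result, and a correct hypothesis would be abandoned. The spike-in cannot correct for protein abundance.

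Switching markers helps with the stains, but another antibody would see the same surplus protein. Instead, measure nuclear Myc tag by quantitative immunoblot under both treatments. If it has risen, test lower doxycycline doses in the degrader arm, keeping the timing fixed, and select the one that matches vehicle. Repeat ChIP at those doses, verifying equal protein and CBP/p300 depletion in the same cells.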